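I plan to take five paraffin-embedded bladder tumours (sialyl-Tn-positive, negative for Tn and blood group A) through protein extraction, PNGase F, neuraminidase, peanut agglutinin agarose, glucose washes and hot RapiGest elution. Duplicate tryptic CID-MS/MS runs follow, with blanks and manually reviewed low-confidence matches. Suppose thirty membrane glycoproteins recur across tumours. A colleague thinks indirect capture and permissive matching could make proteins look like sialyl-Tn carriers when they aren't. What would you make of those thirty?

Suppose the thirty proteins are followed up and many prove not to carry sialyl-Tn, despite clean blanks and agreeing duplicates. The error would have to lie in either identification or capture.

Permissive matching could contribute a few wrong names, especially from formalin-modified material. However, manual review and recurrence across tumours make it unlikely to account for most of thirty. The proteins are probably present, although ordinary tryptic peptide matches say nothing about which glycan brought them there.

Capture is the much larger problem. Neuraminidase converts sialyl-Tn into Tn, a single GalNAc on serine or threonine. Peanut agglutinin recognises the T antigen, Galβ1-3GalNAc, and needs that terminal galactose, so it binds Tn poorly. Meanwhile, the same digestion converts the common sialyl-T structures into excellent peanut agglutinin ligands. The column will therefore select proteins bearing T or sialyl-T and largely let those bearing only sialyl-Tn pass through. Excluding Tn and blood group A protects a GalNAc-binding lectin from false positives, but does nothing about this. Blanks and duplicates cannot reveal it, because the binding is real and reproducible. Glucose washes will not displace these ligands, and hot detergent will release them along with any nonspecifically bound proteins.

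The thirty are best read as probable core 1 (T or sialyl-T) glycoproteins plus some background. Some may also carry sialyl-Tn at other sites, but this experiment gives no evidence of which. The colleague's concern is justified, chiefly because the lectin is wrong. Replace it with Vicia villosa agglutinin, which binds the exposed Tn, and run a matched aliquot without neuraminidase so that only neuraminidase-dependent captures count. Then confirm priority candidates by immunoprecipitation and sialidase-sensitive anti-sialyl-Tn blotting, or by glycopeptide analysis of material that retains its sialic acid.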